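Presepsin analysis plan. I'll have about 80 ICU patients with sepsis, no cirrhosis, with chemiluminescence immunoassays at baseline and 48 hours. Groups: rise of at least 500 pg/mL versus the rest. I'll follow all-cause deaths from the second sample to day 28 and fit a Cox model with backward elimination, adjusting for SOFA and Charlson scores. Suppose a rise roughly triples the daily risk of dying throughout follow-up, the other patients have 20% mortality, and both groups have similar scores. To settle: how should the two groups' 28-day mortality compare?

Mortality by day 28 should be about 49% in patients whose presepsin rises, against 20% in the rest. That is roughly 2.4 times the cumulative risk, or about 29 percentage points more.

Tripling the daily hazard triples the cumulative hazard, so survival in the rising group is the other group's survival cubed. With 80% surviving in the reference group, 0.8 cubed gives 0.51, leaving 49% dead. The figure falls short of 60% because the higher hazard acts on a shrinking pool of survivors.

A single Cox hazard ratio could mislead if the rise predicted deaths in the first few days and then lost its value. That would require the ratio between the groups to change over time, whereas I am supposing it stays near three throughout. Deaths can still cluster early in both groups without violating proportional hazards, so one ratio is a fair summary here. Starting the clock at the second sample also means that everyone has been classified before any follow-up time is counted.

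Because SOFA and Charlson scores are similar between the groups, adjustment should change the estimate little. I expect a hazard ratio near three, with presepsin rise probably retained during backward elimination.

Precision will depend on how the patients divide. As an illustration, if 25 have a rise and 55 do not, I would expect about 12 and 11 deaths respectively. Those 23 events would give a rough 95% confidence interval of 1.3 to 7 around a hazard ratio of three, so the difference would more likely than not reach significance, although its size would be loosely estimated.

The Kaplan–Meier curves should separate as deaths accumulate and remain apart, ending with about one in two dead in the rising group and one in five among the rest.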